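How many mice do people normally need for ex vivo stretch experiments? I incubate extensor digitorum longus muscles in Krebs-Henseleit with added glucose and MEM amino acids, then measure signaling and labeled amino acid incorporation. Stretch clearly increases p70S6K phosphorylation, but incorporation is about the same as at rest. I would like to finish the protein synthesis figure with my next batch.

Switch to high-glucose DMEM (25 mM glucose) before using more mice. Even supplemented Krebs-Henseleit can hide the whole synthesis response while stretch still activates mTOR, so your phosphorylation result cannot vouch for the bath. Nobody knows which DMEM ingredient matters, which makes adding a single supplement a gamble. The evidence is from one lab, and a small response in buffer remains possible. Check with a stretched-versus-resting pilot, measuring both endpoints in DMEM. Once incorporation rises, calculate your sample size from that difference and its variance.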